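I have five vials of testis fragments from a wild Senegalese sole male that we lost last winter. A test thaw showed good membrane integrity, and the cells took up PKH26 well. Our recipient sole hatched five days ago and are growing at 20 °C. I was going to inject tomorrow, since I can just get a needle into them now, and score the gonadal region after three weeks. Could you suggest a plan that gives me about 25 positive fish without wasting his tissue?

A positive fish arises when cells placed in the body cavity reach the developing gonad and persist there. How often that happens depends on the host's stage, possibly because the gonad accepts cells only briefly. Expect success in roughly a quarter of larvae entering metamorphosis, but at most about a tenth of those much younger or older. Immature immunity alone is not enough, so leave the vials frozen tomorrow.

Metamorphosis starts around day 10 at 22 °C. For your cooler tanks, use your own records or the untested approximation days ≈ 220 / temperature in °C, which suggests day 11. Look at the larvae daily from day 8. Thaw when they approach 5.2 mm and are beginning to transform, accepting early eye migration but excluding fully settled fish.

Assuming 80% survival, you need 25 / (0.80 × 0.27), or about 116 larvae, so inject around 150 and keep uninjected siblings for comparison. The optimum is not precisely established, so reserve some vials until your three-week count confirms the yield. Donor gamete production will need checking at maturity.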